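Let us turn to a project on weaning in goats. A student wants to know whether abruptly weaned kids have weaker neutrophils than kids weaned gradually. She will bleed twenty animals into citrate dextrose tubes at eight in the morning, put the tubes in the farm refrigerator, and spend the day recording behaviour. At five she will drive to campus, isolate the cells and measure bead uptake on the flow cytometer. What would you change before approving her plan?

I would hire a driver, so that isolation starts within three hours of the first bleed. Neutrophils enter apoptosis even in chilled blood, and neither citrate dextrose nor EDTA keeps them for a working day. In cattle, expect roughly a fifth to be dead or dying by six hours, and a third or more by twelve. She would partly be measuring storage damage. That limit rests on few animals, and goats need their own check. She should process paired tubes immediately and at her longest delay, counting only annexin V and propidium iodide double-negative neutrophils as viable.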